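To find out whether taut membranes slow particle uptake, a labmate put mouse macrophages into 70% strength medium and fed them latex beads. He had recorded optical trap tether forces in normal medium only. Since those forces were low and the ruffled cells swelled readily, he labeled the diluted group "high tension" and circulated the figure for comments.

Measure tether force before and after dilution in the same macrophages, with a sham control, before using that label. Ruffles can apparently flatten without tightening the membrane, and a low baseline does not promise a larger response. Raise the volume ratio to the power 2/3 to get the area ratio: a 40% volume gain requires about 25% more surface. If accessible reserves comfortably cover that, predict little force change, whatever happens to uptake. This expectation comes from neutrophil-like cells and results elsewhere are mixed, so macrophages need their own check.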